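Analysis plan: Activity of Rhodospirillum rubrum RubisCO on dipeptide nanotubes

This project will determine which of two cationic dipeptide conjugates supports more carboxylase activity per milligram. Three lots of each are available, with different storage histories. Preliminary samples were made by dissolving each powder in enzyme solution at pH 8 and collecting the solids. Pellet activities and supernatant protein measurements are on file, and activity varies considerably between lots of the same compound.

The primary comparison will use only nanotubes that were assembled and separated from residual monomer before meeting RubisCO. Unassembled conjugate can inhibit this enzyme even when the tubes are benign. Because stored powder assembles unpredictably, ranking the preliminary samples could reward storage history and understate attainable loading roughly tenfold.

1. We will establish whether each conjugate inhibits, since the effect is documented for only a few related peptides. Enzyme alone will be compared with enzyme plus newly dissolved peptide and enzyme plus isolated tubes, at one peptide concentration. Lots that disagree will undergo electron microscopy.

2. Every lot will be assembled without protein at 10–20 mM in compatible pH 8 buffer, with brief sonication followed by three days at room temperature.

3. Tubes will be collected at approximately 400,000 g for one hour at 4 °C. The supernatant will be discarded and fresh buffer added. Samples that miss this step will be excluded from the ranking.

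4. Scaffold will be held at 0.8 mg/mL while RubisCO is titrated from 0.1 to 2 mg/mL, above which precipitation is likely. After 16–20 hours at 4 °C, complexes will be pelleted and resuspended. Free-enzyme controls will share the buffer, timing, and temperature.

5. The main outcome will be active loading, defined as pellet activity / (free-enzyme specific activity × scaffold mass). The secondary outcome will be recovery, defined as total pellet activity / total control activity.

6. Supernatants will be assayed for protein and activity, because positive charge does not ensure a successful scaffold. Where both are absent and recovery is poor, we will investigate inhibition, obstructed active sites, and precipitation. Sediment after five minutes at 8,000 g will flag probable precipitation.

7. Complexes will be reassayed after washing with up to 300 mM salt.

We will prefer the conjugate whose active loading is higher across independent lots and persists after washing. We will not infer heat or protease resistance from binding.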